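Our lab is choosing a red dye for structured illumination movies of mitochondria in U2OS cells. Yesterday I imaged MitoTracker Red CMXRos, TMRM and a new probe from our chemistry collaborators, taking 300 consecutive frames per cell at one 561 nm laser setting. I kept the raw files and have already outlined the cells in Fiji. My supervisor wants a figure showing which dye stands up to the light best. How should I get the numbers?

Your outlines will supply only half of that figure. As illumination injures mitochondria, released dye can collect in the endoplasmic reticulum (ER) and go on glowing. MitoTracker Red is prone to this. The cell average may hold steady or climb while the mitochondria empty, which can put your dyes in the wrong order. The deciding curve must come from the mitochondria themselves.

First confirm that starting cellular brightness was similar across dyes, and adjust loading and repeat if it was not. Use averaged raw frames for intensities if your reconstruction rescales each time point. Keep the outlines, and add an empty background patch beside each.

Spend most of your effort on segmentation. Blur a copy of each movie slightly and let Otsu choose a fresh threshold at every time point, treating all three dyes alike. The organelles move, and a constant cutoff would hide loss by excluding dimming pixels. Look at the beginning, middle and end. Where masks start tracing ER or dropping faint mitochondria, stop the curve or switch to an independent mitochondrial marker.

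From the unblurred data, extract four means per frame: M within the mask, C within the cell outline, O in cytoplasm beyond a slightly enlarged mask, and B in the empty patch. Then build three panels.

The first shows [M(n) − B(n)]/[M(1) − B(1)] against frame n, next to the same calculation for C. Quote frames to 20% loss and the final value.

The second shows (O − B)/(M − B). An upward trend suggests escaping dye, which you can verify with line profiles against an expressed ER marker.

The third shows phototoxicity, as frames until mitochondrial full width at half maximum in the reconstructions has grown by 25%.

This segmentation and ratio have not been formally validated, so nudge the thresholds and see whether the winner changes. Label the first panel "usable signal", because leakage and swelling contribute to it. Isolating photochemical bleaching requires immobilized dye.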